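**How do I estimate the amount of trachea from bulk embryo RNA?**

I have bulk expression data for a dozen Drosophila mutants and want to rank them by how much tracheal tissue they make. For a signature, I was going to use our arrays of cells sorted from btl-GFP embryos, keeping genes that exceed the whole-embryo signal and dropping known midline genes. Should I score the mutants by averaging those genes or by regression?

**Best answer**

Sorted RNA comes from every sufficiently fluorescent tissue, and with a btl reporter that includes endoderm, lateral ectoderm and amnioserosa. Your midline filter leaves all three in the signature. Under either scoring method, a mutant with extra amnioserosa could appear to have extra trachea.

Fix the signature first. Look up trachealess in your arrays, and expect only about twofold enrichment, where a pure sort could in principle give tenfold or more. That ratio alone does not measure purity, so compare it with markers of the other tissues. Similar enrichment points to the label. Constructs may differ, so also image yours at high gain across the collected stages.

Ideally, sort again using a different enhancer or two labels that intersect only in trachea, validated by imaging and pilot qPCR. Otherwise, treat your list as reporter-positive candidates and keep only genes whose in situ patterns are confined to trachea at those stages.

Then average their log2 mutant-to-control ratios, and stain the extreme mutants to distinguish altered tissue size from altered expression.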